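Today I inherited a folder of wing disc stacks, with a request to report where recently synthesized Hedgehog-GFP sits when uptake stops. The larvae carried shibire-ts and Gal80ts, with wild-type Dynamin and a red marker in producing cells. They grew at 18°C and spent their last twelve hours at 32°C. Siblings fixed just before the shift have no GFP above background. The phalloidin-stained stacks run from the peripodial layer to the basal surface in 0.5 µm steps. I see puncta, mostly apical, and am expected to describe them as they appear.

Can I call this signal new protein? That would be unsafe if the construct had been expressed before endocytosis stopped. Such discs already contain a gradient, and they develop basal membrane labelling that may reflect old protein or greater total dose. Their pattern would tell me little about where fresh Hedgehog collects.

Here, though, Gal80ts kept expression off, and the siblings fixed before the shift are blank. One temperature change started both expression and the block. There is no earlier tagged pool to untangle, so I can read the images directly, with no new cross.

I will set intensity and volume thresholds on the blank siblings, starting at 0.03 µm³, and detect particles through the full depth. I will keep peripodial signal separate, since those cells may also express the construct. Then I will score puncta against cortical phalloidin in orthogonal views and choose figure planes from XZ projections.

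My report will describe these puncta as Hedgehog-GFP made during the twelve-hour shift. I will present the apical bias as qualitative and leave the transport route open.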